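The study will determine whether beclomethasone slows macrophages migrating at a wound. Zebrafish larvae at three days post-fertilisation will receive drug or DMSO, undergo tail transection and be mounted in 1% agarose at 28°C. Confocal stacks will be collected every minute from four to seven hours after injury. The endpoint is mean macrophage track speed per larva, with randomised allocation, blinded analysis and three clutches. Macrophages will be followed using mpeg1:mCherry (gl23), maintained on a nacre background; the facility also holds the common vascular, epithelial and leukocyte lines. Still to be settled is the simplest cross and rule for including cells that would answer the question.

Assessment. Mean track speed per larva depends on which cells enter the average as well as how fast each moves. The simplest design would use mpeg1:mCherry alone and track every red cell, which is adequate provided that red cells represent the same population in both arms.

Pigment is a minor concern, since nacre removes melanophores and the remaining pigment cells are recognisable and essentially stationary over three hours. The mpeg1-positive B cells of older fish have not appeared at three days. Cells carried in the circulation move too quickly to form tracks at one-minute intervals, and the wound edge is visible in transmitted light, so vascular and epithelial reporters would add little. A steroid effect on promoter activity is also unlikely to hide macrophages, because existing mCherry protein should outlast the experiment.

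Neutrophils are harder to dismiss. They share early myeloid origins with macrophages, and weak reporter expression or inherited stable mCherry could make some trackably red. They are plentiful at a tail wound four to seven hours after injury and generally move much faster than macrophages. Crucially, glucocorticoids reduce their recruitment. Control larvae could therefore contribute more fast, misidentified tracks than treated larvae. For illustration, if a tenth of control tracks were neutrophils moving three times as fast, losing them would lower the mean by about seventeen percent without any macrophage slowing. Randomisation and blinding would leave that bias intact. Excluding cells by speed or shape would select on the very behaviour being measured.

The study will therefore cross gl23 to the mpx:GFP neutrophil line, image double-transgenic offspring in both channels, and include mCherry-positive cells in a fixed wound region that lack neutrophil-level GFP, regardless of speed. The GFP cutoff will be fixed before unblinding and based on bright, cell-filling signal, so that macrophages with faint expression or engulfed green debris are retained. The extent of neutrophil contamination is uncertain, but this single cross is very likely sufficient to make a speed difference interpretable.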